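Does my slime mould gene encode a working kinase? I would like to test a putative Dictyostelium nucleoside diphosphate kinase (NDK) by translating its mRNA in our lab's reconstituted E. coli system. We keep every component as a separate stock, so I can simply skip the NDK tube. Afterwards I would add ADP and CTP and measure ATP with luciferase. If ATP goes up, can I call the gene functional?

Best answer: Not from that alone, because skipping the NDK tube does not ensure that the activity is gone. Trigger factor preparations can carry high NDK-like activity, and stringent repurification does not reduce it. That is known for one lab's preparation and protocol, but treat any batch, bought or home-made, as a possible carrier. The culprit is probably host NDK, although adenylate kinase would also give you ATP, from ADP alone.

First, and most important, skip the trigger factor tube too. Peptide synthesis does not need this chaperone.

Second, run the other proteins over two successive affinity columns in stringent buffer.

Third, wash the ribosomes. Make a base of 20 mM HEPES-KOH pH 7.6, 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute them 20-fold in base plus 0.33 M KCl, 1% Triton X-100 and 1 mM DTT. Pellet at 150,000 g for 2 h at 4°C, rinse, dissolve in base plus 30 mM KCl, and repeat. Then do three rounds of tenfold dilution in low-salt buffer and concentration on a 30 kDa filter. Going by bench experience, expect less protein from the cleaned mix.

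Some background will remain. If you need to trace it, incubate each component at twice its working concentration with 2.5 mM ADP, with and without 1.25 mM CTP, for 2 h at 37°C. Use 100 mM HEPES-KOH pH 7.6, 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Compare CTP-dependent ATP formation with a blank and with 1.6 and 16 nM NDK standards.

Products that need trigger factor to fold are untested in this mix, so a negative result would not rule out your gene. Translate in the cleaned mix with and without your mRNA, assay both with and without CTP, and call the gene functional if the mRNA clearly raises CTP-dependent ATP formation.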